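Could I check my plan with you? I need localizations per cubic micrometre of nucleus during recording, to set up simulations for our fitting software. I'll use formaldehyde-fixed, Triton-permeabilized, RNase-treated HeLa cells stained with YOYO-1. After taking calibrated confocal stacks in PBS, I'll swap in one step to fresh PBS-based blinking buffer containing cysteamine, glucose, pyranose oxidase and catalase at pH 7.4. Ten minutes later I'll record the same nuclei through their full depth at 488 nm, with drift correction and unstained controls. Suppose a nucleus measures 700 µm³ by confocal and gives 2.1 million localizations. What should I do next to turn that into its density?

Your count and your volume come from different buffers, so the division depends on whether the nucleus keeps its size through the swap. A living cell would shrink in concentrated glucose and cysteamine, but yours are crosslinked and their membranes have been opened by Triton. Small solutes pass through and cannot sustain an osmotic difference, and ten minutes is plenty for them to equilibrate across a cell. Fixation and RNase may have changed the size already, but both precede the confocal stack.

Chromatin is also a charged gel, and can respond to salt and pH even without a membrane. Here you stay in PBS at pH 7.4, so its charges are well screened throughout, and extra salt from the cysteamine should do little to fixed material. Pyranose oxidase helps too, since it produces a keto sugar and avoids the gluconic acid that makes glucose oxidase buffers drift during long recordings.

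The glucose does raise the refractive index, which affects axial scaling. Even at 10% glucose, though, the index is only about one percent above that of PBS. Your volume comes from calibrated stacks, and you are recording the full depth, so a slight stretch in the localization coordinates leaves the total count essentially alone.

Finally, YOYO-1 reports nucleic acid, which is an imperfect stand-in for the nucleus. RNase removes most of the RNA contribution, and mitochondrial DNA is a small fraction lying outside the nuclear outline. Nucleoli will be relatively sparse, but they belong in a whole-nucleus average. The same dye can also be localized repeatedly, which would matter for counting molecules, whereas you want the localizations themselves.

I am confident you can simply divide. Taking 2.1 million localizations over 700 µm³ gives 3,000 localizations per cubic micrometre, accumulated over the recording, with no volume correction or further measurement needed. Use that as the mean density for this nucleus in your simulations, spread over the same number of frames you acquired.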